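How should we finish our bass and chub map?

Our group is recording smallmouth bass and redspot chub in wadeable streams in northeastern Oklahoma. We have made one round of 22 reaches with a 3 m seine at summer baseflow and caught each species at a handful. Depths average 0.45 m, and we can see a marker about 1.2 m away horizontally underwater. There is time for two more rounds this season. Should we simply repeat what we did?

Switch to snorkeling for both remaining rounds. Your 1.2 m of visibility sounds marginal, but it is enough for recognizable fish in open water, and cloudiness reduces a seine's success too. You also have about the depth at which snorkeling does best, whereas a net gains nothing from it. For fish like yours, detections are often two or three times as frequent with a mask.

To see why that matters, calculate the chance of missing an occupied reach as (1 − p)^k, for k independent visits with detection probability p. Purely as an illustration, two visits miss 56% at p = 0.25 but 16% at p = 0.6.

Recheck visibility each day. In good light, ease upstream through 100 to 200 m at about 2 m per minute, adding a second observer in wider channels. Log clarity, depth, velocity and temperature. At some reaches, seine after snorkeling so you can compare methods directly, and include method as a detection covariate in your occupancy model.

Don't assume the same advantage for darters or other fish that hide on the bottom.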